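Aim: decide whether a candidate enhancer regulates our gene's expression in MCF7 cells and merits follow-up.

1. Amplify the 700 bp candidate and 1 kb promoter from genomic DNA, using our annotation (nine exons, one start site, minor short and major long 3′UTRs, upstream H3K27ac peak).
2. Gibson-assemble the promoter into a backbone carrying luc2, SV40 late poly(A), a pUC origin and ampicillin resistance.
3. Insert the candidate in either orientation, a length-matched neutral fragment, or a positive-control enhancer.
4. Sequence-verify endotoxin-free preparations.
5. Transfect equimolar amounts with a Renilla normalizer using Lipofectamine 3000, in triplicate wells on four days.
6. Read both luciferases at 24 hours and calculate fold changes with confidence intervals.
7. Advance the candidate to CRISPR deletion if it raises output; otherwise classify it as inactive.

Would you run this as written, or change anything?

The decision in step 7 depends on what this reporter is able to see. A standard luciferase construct suits an enhancer that increases transcription of a gene whose transcripts are all finished in much the same way. We supply the promoter and let the very efficient SV40 signal take care of the other end.

Our gene, however, has a minor short and a major long 3′UTR, which suggests a weak proximal poly(A) site that is usually read through. Enhancers can influence cleavage at such sites as well as initiation. If ours does, it could shift the isoform balance, and potentially protein output, with little change in transcription. With SV40 already processing nearly every transcript, luciferase would have little room to respond. We could get a flat result and a healthy positive control, then discard a real regulator. The annotation does not prove this mechanism, but it gives us a specific reason to allow for it.

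Other concerns weigh less. With one start site and the native promoter, we are unlikely to be testing the wrong pairing. The pUC origin can initiate stray transcripts, and transfected DNA can provoke an interferon response, but the shared backbone and control inserts make these less likely to decide the outcome. The neutral fragment covers spacing, and both orientations help expose promoter activity in the insert. Plasmids lack normal chromatin context, but CRISPR deletion will catch false positives. Nothing comparable catches false negatives.

I would make two changes. First, we build matched candidate and neutral reporters in which the gene's proximal poly(A) site and flanking sequence replace SV40. A rise with either ending advances the candidate to deletion, and a rise only with the native site points toward processing. Second, we record a negative as no activity detected in these reporters, leaving its role at the locus open. I am fairly confident the blind spot exists, though much less sure this candidate falls within it.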